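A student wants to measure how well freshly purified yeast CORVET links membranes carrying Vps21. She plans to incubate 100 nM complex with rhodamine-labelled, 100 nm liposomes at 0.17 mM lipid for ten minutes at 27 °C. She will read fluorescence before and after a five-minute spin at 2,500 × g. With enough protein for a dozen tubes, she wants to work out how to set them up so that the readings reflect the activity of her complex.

Most people would start with a HOPS vacuole-mimic recipe containing 1–2 mol% PI3P. Following the signal back to its source shows why that falls short.

1. Fluorescence is proportional to suspended lipid, and gentle centrifugation mainly removes clusters. The tethered fraction is therefore 1 − F(after)/F(before), judged against buffer-only and Rab-free tubes.
2. Clusters form when CORVET holds two membranes together. This takes active complex, GTP-loaded Vps21 and suitable lipids, so a low value implicates the complex only if the other conditions are met.
3. Suitable lipids include about 10 mol% PI3P. With five- to tenfold less, even active CORVET leaves most liposomes suspended.
4. PI3P alone is insufficient, since neither bare dilinoleoyl PC/PE nor a palmitoyl-oleoyl mimic supports efficient tethering.

It follows that she should preserve the background and exchange only PC. In mol%, the fixed components are dilinoleoyl PE (18), PS (4.4) and PA (2), plus soy PI (18), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). They total 52.4, so dilinoleoyl PC = 47.6 − PI3P, or 37.6 with 10 mol% long-chain PI3P.

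That level is empirical and thinly documented. The same formula lets her check it by titration.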